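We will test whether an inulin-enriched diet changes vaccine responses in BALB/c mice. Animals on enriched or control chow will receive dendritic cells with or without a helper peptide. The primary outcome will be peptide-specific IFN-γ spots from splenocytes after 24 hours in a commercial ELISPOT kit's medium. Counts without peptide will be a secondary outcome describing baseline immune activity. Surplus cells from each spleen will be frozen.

Before estimating any diet effect, we will report no-peptide counts mouse by mouse. Kit medium can yield high counts in a single immunization group, so clean controls will not justify attributing them to immune activity in vivo.

If all counts are low, we will retain the kit medium. Otherwise, instead of relying on subtraction, we will retest high- and low-background animals for 24 hours in kit medium and serum-free base RPMI, with and without peptide. If only RPMI eliminates background while retaining recall, we will label that background medium-dependent and analyze every arm using RPMI.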